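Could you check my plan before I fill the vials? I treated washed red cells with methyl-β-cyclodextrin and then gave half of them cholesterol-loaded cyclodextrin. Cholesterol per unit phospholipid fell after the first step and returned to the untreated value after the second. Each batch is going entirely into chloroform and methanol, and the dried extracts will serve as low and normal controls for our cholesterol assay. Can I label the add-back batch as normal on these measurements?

Your finished product is a solvent extract, so the bulk assay measures exactly the property you need.

Add-back calls for more checking when intact red cells go on to a functional test such as filtration. Their cholesterol content can return while the cholesterol-enriched domains at the rim remain absent, and it takes live imaging to see that. Extraction dissolves the membrane and erases its organization in every batch, so domain counts would have no bearing on your controls.

Go ahead as planned.

1. Wash the cells thoroughly before extraction, so that leftover loaded cyclodextrin does not contribute cholesterol.
2. Extract all batches identically, and mix each extract well before dispensing it.
3. Dry the aliquots under nitrogen, seal them, and freeze them away from light.
4. Assay replicate vials from the beginning, middle and end of filling against a cholesterol standard.
5. Assign each lot its measured mean and standard deviation.

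If the add-back lot agrees with untreated extract within your usual tolerance, label it as having normal cholesterol content.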